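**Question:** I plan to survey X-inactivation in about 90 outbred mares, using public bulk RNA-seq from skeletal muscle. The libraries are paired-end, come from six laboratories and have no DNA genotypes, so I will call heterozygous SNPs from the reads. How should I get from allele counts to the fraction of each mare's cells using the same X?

**Best answer:** You would be inferring one specific process from a measure that a broader tendency can also raise. Whoever has more of that tendency then seems to have more of the process. In visual search experiments, easily distracted people score well at learning to ignore a distractor, partly because they have more distraction to overcome.

Your broader tendency is unequal allele counts throughout a library. A mare whose sample has it could look skewed even if her cells use both X chromosomes equally. Some public samples from other mammals behave this way despite reference-bias filtering, possibly through pooling, contamination or chimerism. In horses, treat it as a suspicion to test.

Even a tight imbalance along the whole X does not establish skew, so give each sample its own control. Correct mapping bias, require ten reads per allele and keep the deepest SNP per gene. Drop pseudoautosomal and escape regions, take the larger allele fraction at each site, and fit a folded normal to at least ten SNPs.

Repeat the calling, filtering and fitting on the two autosomes nearest the X in size, confirming that most mares give 0.50–0.60. Reject a sample if either reaches 0.60, and read the X estimate as an approximate cell fraction only in the rest.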